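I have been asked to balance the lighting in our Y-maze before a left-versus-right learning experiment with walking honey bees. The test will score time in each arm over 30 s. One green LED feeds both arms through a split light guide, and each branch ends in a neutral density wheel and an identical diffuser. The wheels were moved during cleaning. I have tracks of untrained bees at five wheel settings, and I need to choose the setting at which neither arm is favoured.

My first thought is to find the setting that gives equal time in the two arms. Is there any reason to distrust that here?

Time in an arm is roughly the fraction of bees entering multiplied by their mean stay. That causes trouble when one kind of light holds bees longer, as UV does compared with green. Equalising time then tends to dim the holding light until it loses the first choice, leaving two biases that cancel in the total.

But both of my arms get their light from the same LED, through the same kind of diffuser. Only brightness differs. Once that is equal, neither light has any remaining property that could hold a bee longer, so entering and staying should balance at the same setting. The ordinary time match is right.

I will do it as follows.

1. I will use the full 30 s of each track, since that is what the learning test will score.
2. For each bee, I will calculate (tL − tR)/(tL + tR), where tL and tR are the seconds spent in the left and right arms.
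3. I will fit that index against the log of the left-to-right intensity ratio and set the wheels where the fit crosses zero. I expect a ratio near one.
4. I will run fresh bees at that setting and accept it if the 95% confidence interval for the mean index lies between −0.15 and 0.15, a margin I am fixing now.
5. In the learning experiment, I will give control bees the same light exposure as trained bees.

There is no need to search for a separate first-entry setting or to measure departures from each light alone. The tracks I already have are enough to fit the curve today.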